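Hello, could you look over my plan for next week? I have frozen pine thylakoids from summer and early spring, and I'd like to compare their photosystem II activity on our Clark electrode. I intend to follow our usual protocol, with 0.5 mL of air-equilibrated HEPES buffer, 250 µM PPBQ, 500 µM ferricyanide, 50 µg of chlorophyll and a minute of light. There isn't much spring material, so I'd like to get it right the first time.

Change one thing: start every run at zero oxygen. Pine thylakoids consume oxygen under illumination despite PPBQ and ferricyanide, so air-equilibrated buffer can truncate your summer signal and reverse your spring one, exaggerating the difference. A dark baseline won't correct that.

Bubble nitrogen through the filled chamber until it reads zero. Add the sample in darkness and keep the gas flowing until it reads zero once more, about ten seconds later. Then stop, seal without bubbles and illuminate promptly. Handle both seasons identically and compare their early slopes as net rates.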